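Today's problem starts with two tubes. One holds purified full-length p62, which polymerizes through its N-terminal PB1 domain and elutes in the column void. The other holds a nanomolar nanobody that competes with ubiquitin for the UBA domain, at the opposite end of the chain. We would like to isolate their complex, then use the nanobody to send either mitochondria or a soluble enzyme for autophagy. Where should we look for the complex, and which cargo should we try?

First run an assembly-defective mutant, p62 K7A/D69A, beside wild type, and plan to look for your complex near that mutant. You might expect an extra 13 kDa per subunit to keep p62 in the void. But a UBA nanobody can disrupt the oligomers with PB1 fully intact, making the complex elute much later. Use the mutant's measured position, because p62's disordered regions make globular standards misleading.

Second, hold p62 constant and titrate the nanobody until it exceeds the subunits, with free nanobody well above the dissociation constant. Run nanobody alone too.

Third, collect continuously from the void through the free-nanobody peak. Examine fractions at and slightly before the mutant's position first.

Fourth, run gels. If the p62 missing from the void reappears later at full length, you can distinguish disassembly from precipitation or proteolysis. Matching the mutant does not prove it is monomeric.

Fifth, count large particles by negative-stain electron microscopy, and count p62 puncta in nanobody-expressing cells with and without bafilomycin A1. A decrease that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could also reduce puncta.

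Now choose your cargo. Capture requires many LC3-interacting motifs close together. If the nanobody disperses p62, the target must do the clustering, so mitochondria are the better prospect. For the soluble enzyme, seek a binder that preserves oligomers.

Test that choice with soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. Include p62 fused directly to the targeting module as a positive control, and verify that your degrader depends on p62 and ATG5.

Remember that our knowledge comes from one nanobody. Its mechanism and the cargo density required are unknown, and merely linking a few target molecules may not suffice. Other UBA binders may leave assembly alone, so measure each one.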